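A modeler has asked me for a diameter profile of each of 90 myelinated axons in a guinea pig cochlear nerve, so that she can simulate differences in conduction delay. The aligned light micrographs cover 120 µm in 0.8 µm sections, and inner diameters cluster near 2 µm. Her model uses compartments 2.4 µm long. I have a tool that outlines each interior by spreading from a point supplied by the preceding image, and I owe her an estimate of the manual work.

Her compartment length matches every third section, but the tracker needs closer spacing than the model does. A 2 µm interior leaves little room for a kink or a registration slip before the seed lands in myelin. Tripling the step can raise the failure rate four- to fivefold, leaving me with nearly half again as many repairs overall. Simple tilt geometry hides this by treating each fiber as a regular tube.

So I will trace all 150 images, calculate d = 2√(area/π), and average in threes afterward. My estimate for her will be 90 × 150 × the stops per axon per image on a short opening run. That counts interruptions, so I will time some repairs too. The skipping penalty is not established for every nerve or program, and rerunning that stretch at 1.6 and 2.4 µm would show our own totals.

Before export, I will review path jumps and sudden area changes as percentages of each axon's mean, allowing that thin fibers fluctuate more. An unnoticed switch between axons would otherwise become a false change in her simulated conduction speed.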